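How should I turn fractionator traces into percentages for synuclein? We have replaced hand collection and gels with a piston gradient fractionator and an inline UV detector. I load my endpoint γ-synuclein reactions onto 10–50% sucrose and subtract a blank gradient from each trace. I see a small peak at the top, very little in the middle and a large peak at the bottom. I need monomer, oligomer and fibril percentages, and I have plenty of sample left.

Most people would integrate three regions and label the bottom one fibril. That can overcount fibrils, because dense oligomers can also reach 50% sucrose, and your detector cannot tell them apart. Large aggregates also scatter light, which distorts their apparent absorbance.

Separate them before loading. Resuspend a reaction without sonicating and spin it in ordinary reaction buffer for 30 minutes at 100,000g. Fibrils pellet, whereas dense oligomers can remain in solution. Measure supernatant and unspun concentrations by gel densitometry, and call their ratio s. Your fibril percentage is 100 × (1 − s).

Now put that supernatant straight onto your gradient for 4 hours at 113,000g. Locate the monomer zone with fresh protein and calculate its share, m, of everything recovered, including whatever the piston leaves behind. Check the trace and recovery against a gel. Monomer is 100 × s × m percent, and oligomer is 100 × s × (1 − m) percent.

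Support for this overlap comes largely from a single variant, so check yours by negative staining. Fibrils should appear in the pellet and be absent from any surviving bottom peak.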